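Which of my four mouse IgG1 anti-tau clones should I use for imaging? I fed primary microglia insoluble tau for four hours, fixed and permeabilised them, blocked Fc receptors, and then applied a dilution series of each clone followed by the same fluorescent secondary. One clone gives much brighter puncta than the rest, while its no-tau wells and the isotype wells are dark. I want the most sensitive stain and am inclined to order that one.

Cellular tau staining reflects what was taken up minus what was degraded. That can make brightness a poor guide when antibodies accompany tau into living microglia, since those that engage Fcγ receptors can hasten its removal. Your clones were added after fixation, so they could not alter either process, and every clone had a comparable tau load to detect.

Go ahead with the bright one. Divide its signal in tau-fed wells by that in no-tau wells at each dilution, and use the dilution with the best ratio and no saturated pixels.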